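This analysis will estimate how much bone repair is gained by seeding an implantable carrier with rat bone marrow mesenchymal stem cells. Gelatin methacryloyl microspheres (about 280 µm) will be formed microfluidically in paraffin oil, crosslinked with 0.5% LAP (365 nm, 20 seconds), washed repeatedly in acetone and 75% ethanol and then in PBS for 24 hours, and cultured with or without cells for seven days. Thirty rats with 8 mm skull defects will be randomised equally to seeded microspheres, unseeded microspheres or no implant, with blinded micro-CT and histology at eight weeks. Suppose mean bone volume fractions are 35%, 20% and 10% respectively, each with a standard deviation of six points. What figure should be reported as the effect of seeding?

I need the comparison in which only the cells differ. Seeded microspheres against no implant gives 25 points, but that includes whatever the carrier does alone. The unseeded microspheres go through the same preparation and seven days of culture, so they are the appropriate comparator.

Before subtracting, I wonder whether the preparation could harm the cells and mask their benefit. Acetone, ethanol, residual oil and photoinitiator could all do so at sufficient levels. But the cells arrive after crosslinking, so they never meet the ultraviolet light or the short-lived radicals. The solvent washes remove oil, and small water-soluble molecules diffuse out of a 280 µm hydrogel sphere in roughly minutes, against 24 hours in PBS followed by culture medium. A toxic dose would have to survive all that, which is unlikely. Gelatin methacryloyl also supports cell attachment well, and the seeded group's clear advantage is hard to square with wholesale cell death.

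I also ask whether micro-CT might count mineral in the implant as bone. The hydrogel itself is barely radiopaque, and seven days of culture is unlikely to deposit anything close to 15% of the defect volume as mineral. The histology will show whether the mineralised tissue at eight weeks is bone.

That leaves the arithmetic. With ten rats per group, the standard error of a difference is 6 × √(2/10), or about 2.7 points, giving a 95% margin of about 5.5 points.

I would report that seeding increased bone volume fraction by 15 percentage points, from 20% to 35%, with a 95% confidence interval of roughly 9.5 to 20.5 points. The carrier alone adds 10 points, and the complete construct adds 25. The 15 points represent the benefit of seeding and preculturing this carrier, whether the cells build bone themselves or stimulate the host to do it.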